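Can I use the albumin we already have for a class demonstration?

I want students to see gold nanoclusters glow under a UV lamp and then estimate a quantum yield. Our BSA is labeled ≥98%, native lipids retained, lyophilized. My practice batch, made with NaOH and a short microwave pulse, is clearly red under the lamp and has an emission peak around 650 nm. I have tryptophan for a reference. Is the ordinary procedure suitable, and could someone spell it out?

Yes, use it as it is. Albumin costs you brightness when it is of lower purity or, to a lesser extent, when its fatty acids have been stripped out. Stripped protein is the case in which six equivalents of palmitic acid lift the yield by about a quarter. Your label says ≥98% with native lipids retained, so neither problem applies. Supplementing that kind of albumin has no established benefit.

Run the class as follows.

1. Prepare BSA at 40 mg/mL and chloroauric acid at 10 mM. Wear gloves and eye protection, since the gold reagent and the alkali are corrosive.

2. Combine 1 mL of each and mix for a minute and a half.

3. Pipette in 0.2 mL of 1 M NaOH and keep stirring for the same length of time.

4. Microwave the unsealed vessel for 10 seconds at 150 W, then let it stand for 20 minutes. View the glow with suitable UV shielding.

5. Dilute some product and, separately, the tryptophan until each has an absorbance below about 0.1 at 280 nm. Record both values against a solvent blank.

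6. Collect emission spectra with 280 nm excitation and identical settings, applying the instrument's spectral correction. Integrate the reference's ultraviolet band and the clusters' red band, leaving out the protein's own fluorescence.

7. Have students work out QY = 0.12 × (I/Ir) × (Ar/A) × (n/nr)². The symbols I, A and n stand for emission area, absorbance and refractive index, with r marking tryptophan. When both solutions are dilute and aqueous, the last factor is effectively one.

A result of roughly 6% is reasonable, although your lot and oven may shift it. If different class sections will compare answers, have them measure at the same interval after synthesis. Refrigerated, undialyzed clusters brighten for about four days and are down to around half intensity after a month.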